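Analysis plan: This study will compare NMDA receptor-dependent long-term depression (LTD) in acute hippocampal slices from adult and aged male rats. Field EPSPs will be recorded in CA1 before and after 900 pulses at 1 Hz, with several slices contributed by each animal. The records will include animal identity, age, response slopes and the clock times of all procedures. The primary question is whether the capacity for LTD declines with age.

The conventional design rests all slices for an hour or two and pools the day's recordings, which confuses capacity with speed of recovery. LTD takes hours to appear after slicing and is slower in aged tissue. Even time-matched groups with stable baselines can show a deficit that later fades.

**Primary window.** Trains will begin 5–7 hours after dissection, with start times balanced by age, because recording one group later would favor it. We will budget about two slices per rig per dissection.

**Plateau check.** Because this window derives from one laboratory, a pilot will plot LTD against time since dissection for each age. We will fix the final window where both curves are flat, moving it later if necessary.

**Conditions.** Slices will spend at least five hours at 28–30°C in carbogenated medium (in mM: NaCl 124, KCl 3.5, CaCl₂ 2.5, MgSO₄ 1.5, NaHCO₃ 26.2, NaH₂PO₄ 1.2, glucose 11), which keeps calcium/magnesium above 1.5. They will be recorded submerged in this medium at 25–28°C, with at least 10 minutes each of stabilization and baseline. Separate slices will be stimulated at 3–5 hours.

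**Outcome and model.** Percentage LTD will equal 100 × (1 − mean slope 30–40 minutes after the train / mean baseline slope). A mixed model will include age, time window and their interaction, with slices nested within rats. The primary estimate is the age difference at plateau, with its confidence interval.

**Controls.** We will confirm block by 80 µM D-APV in the chosen window. If an early deficit appears, additional slices will receive 100 µM D-serine, and rescue would suggest weak co-agonist site activation. Primary recordings will omit D-serine because it can push late aged LTD above adult levels.

**Reporting.** Both windows will be shown separately. Late recording could conceal a real deficit, and which window better represents the living brain remains unknown.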